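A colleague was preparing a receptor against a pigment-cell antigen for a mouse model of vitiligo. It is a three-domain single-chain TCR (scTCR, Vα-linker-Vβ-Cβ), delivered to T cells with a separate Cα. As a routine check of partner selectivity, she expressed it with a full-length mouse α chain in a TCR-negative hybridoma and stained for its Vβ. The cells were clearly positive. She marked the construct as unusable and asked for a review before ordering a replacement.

Rejection is premature, because nearly any α rescues such an scTCR when neither has another partner. In T cells, β captures α and Cα competes for the scTCR. Repeat with a nonparental full-length β from another Vβ family, which may lower the signal severalfold. Then add Cα too and check that cognate multimer binding survives. Also silence the scTCR by a CDR3α point mutation, verifying that with Cα it reaches the surface without binding multimer. Binding restored by intact parental α then demonstrates Vα replacement. Base the verdict on mispairing that withstands competition.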